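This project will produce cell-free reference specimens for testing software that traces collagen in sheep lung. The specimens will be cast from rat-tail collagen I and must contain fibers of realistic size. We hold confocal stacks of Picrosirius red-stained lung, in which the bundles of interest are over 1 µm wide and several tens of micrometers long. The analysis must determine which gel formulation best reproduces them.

Our primary candidate will be collagen crowded with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, which promotes long, thick bundles. We will not rely on casting at 4 °C, because cooling enlarges fibers less effectively. Uncrowded gels will supply the finest reference, and 35 kDa PEG at equal occupancy will supply an intermediate one.

Each final PEG concentration, in mg/mL, will be M/(2.52 × R³), with M in g/mol and hydrodynamic radius R in nm. For 8 kDa and an assumed 2.5 nm, we will bracket 200 mg/mL. Double-strength PEG in PBS will be combined 1:1 with neutralized 2.25 mg/mL collagen, held at 37 °C for an hour and rinsed twice.

The outcomes will be fiber width and length, obtained by identical ridge detection on tissue stacks and gel reflectance images. We will flag fibers cut by the frame and widths near the resolution limit. If bundles overshoot, we will increase PEG size at unchanged occupancy. Because these trends have limited independent support, our own measurements will decide acceptance. We will claim no match in density or alignment.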